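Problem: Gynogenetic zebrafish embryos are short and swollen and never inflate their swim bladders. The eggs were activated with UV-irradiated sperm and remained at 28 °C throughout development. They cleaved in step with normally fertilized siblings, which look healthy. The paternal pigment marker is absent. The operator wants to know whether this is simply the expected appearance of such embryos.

Yes, this is the expected appearance of haploids. When eggs are heated to double their genomes, deformities can reflect a shock that missed the tolerant gap between pronuclear fusion and first prophase. These eggs were never heated, so shock timing cannot be responsible.

Irradiated sperm activates development without contributing a usable genome, leaving one maternal chromosome set. Short bodies, edema and death within days normally follow. Confirm 25 chromosomes in a few spreads, and score early traits as usual against haploid siblings during the first three days.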